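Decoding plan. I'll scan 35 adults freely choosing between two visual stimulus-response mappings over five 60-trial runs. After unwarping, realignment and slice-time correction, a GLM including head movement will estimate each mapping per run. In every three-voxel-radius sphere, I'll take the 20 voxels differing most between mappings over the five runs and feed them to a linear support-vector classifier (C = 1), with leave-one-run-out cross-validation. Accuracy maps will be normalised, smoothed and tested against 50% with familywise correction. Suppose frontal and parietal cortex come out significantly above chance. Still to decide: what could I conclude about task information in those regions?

The 20 voxels are chosen using all five runs, so the held-out run has already helped select the features on which it is tested. A sphere of this radius holds about 120 voxels. Even in pure noise, some will happen to differ between mappings in the same direction across runs, and those are the ones I would pick. The classifier would learn that direction from four runs and tend to find it again in the fifth.

This bias is likely to be large, because I am keeping the top sixth of the voxels on the basis of only ten estimates each. It also pushes upward in every participant, so testing 35 people makes it more significant. Familywise correction cannot help, since the true null accuracy is no longer 50%. I would expect above-chance decoding across much of the brain, including white matter, even with no task information present.

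As planned, then, the frontal and parietal result would tell me nothing reliable about task information. Those regions may well carry it, but this analysis would come out positive either way.

I'll select voxels within each fold using only the four training runs, or simply use the whole sphere. I'll also permute mapping labels within runs and repeat the entire pipeline to build the null distribution. If frontal and parietal clusters survive that, I can conclude that their local activity patterns distinguish the chosen mappings.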